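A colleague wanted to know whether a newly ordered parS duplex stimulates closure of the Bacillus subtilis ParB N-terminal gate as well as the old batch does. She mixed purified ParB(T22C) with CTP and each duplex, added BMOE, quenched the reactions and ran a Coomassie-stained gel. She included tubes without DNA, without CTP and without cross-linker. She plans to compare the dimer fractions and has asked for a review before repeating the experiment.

Her approach is sound. T22C cross-linking misleads when it is used to estimate chromosome association in cells. There, much of the localized wild-type ParB apparently has an open gate, while hydrolysis mutants close even off DNA. She is using purified protein, which gives a clear dimer with CTP and parS, and closure is the very thing she wants to measure. She can proceed as follows.

1. Use one protein preparation throughout, in a magnesium-containing buffer free of DTT and mercaptoethanol, since these consume BMOE.
2. Match the protein, CTP and duplex concentrations between the two batches. Include a few lower duplex concentrations, because saturating DNA could conceal a weaker batch.
3. Keep the existing controls and add a duplex lacking parS. These show the background and whether stimulation needs both CTP and the recognition site.
4. Incubate every tube for the same time at the same temperature. Stagger the additions if necessary, because closure develops over time.
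5. Add the same amount of fresh BMOE to each reaction, allow the same reaction time and quench with excess thiol. Give the tube without cross-linker solvent alone.
6. Separate equal amounts by reducing SDS-PAGE, stain and image within the linear range.
7. Subtract local background and calculate dimer fraction as the summed dimer signal divided by total ParB signal in that lane.
8. Repeat with independently assembled reactions, and compare each batch's increase over the CTP-only control at each duplex concentration.

If the increases agree within the variation between repeats, she can treat the batches as equivalent for this assay. If the new one is consistently weaker, she should check its concentration and annealing. She should report the values as cross-linked fractions, since the chemistry may not capture every closed gate. Her question needs no ChIP or microscopy.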